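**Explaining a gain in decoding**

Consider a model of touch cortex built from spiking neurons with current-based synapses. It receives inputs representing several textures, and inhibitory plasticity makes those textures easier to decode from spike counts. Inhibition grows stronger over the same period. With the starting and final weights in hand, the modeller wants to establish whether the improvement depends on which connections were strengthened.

Test whether overall balance is sufficient. Calculate g, the ratio of mean inhibitory to mean excitatory charge per spike. Draw a fresh network from the starting distribution, scale its inhibition by g_trained/g_initial, and keep its weights fixed. Confirm that it fires like the trained network, then refit the readout and compare held-out accuracy. Such a network can recover almost the whole improvement, and only a remaining shortfall supports learned structure. Shuffling the trained weights cannot settle the matter, because it can strip inhibition from strongly driven cells and cause a failure of its own.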